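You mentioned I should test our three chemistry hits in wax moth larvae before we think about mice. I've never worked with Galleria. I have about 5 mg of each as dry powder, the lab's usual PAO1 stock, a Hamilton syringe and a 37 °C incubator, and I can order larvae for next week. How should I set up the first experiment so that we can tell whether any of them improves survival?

Use the first batch to find a workable inoculum and check compound toxicity and the vehicle, then test efficacy with a second. PAO1 is so virulent in Galleria that around ten cells can kill within a day, and overdosing easily hides a useful compound.

1. Order larvae raised without antibiotics, keep them dark at about 15 °C, and use them within a week. Choose active, cream-colored ones weighing 250 to 300 mg.

2. Dissolve about 1 mg of each hit at 0.5 mg/mL in 10% w/v hydroxypropyl-β-cyclodextrin in water, sonicate until clear, check the pH and sterile-filter. Injecting 10 µL delivers roughly 20 mg/kg. Start without DMSO or PEG400, since both can slow P. aeruginosa growth and dampen inflammation, which could hide a benefit, though this is uncertain in larvae. If a hit won't dissolve, lower the dose or dilute a 10 mg/mL DMSO stock at least 1:20 in PBS, using as little as possible.

3. Practice on spare larvae, injecting 10 µL through a last proleg. Draping the larva over a pipette tip taped to the bench keeps your fingers clear. Rinse the syringe with 70% ethanol and then sterile PBS between groups.

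4. For the pilot, give groups of ten about 5, 25 or 100 CFU of washed, log-phase PAO1, and plate the inocula to confirm. Pick the lowest dose killing 80 to 100% by 24 to 48 hours. Alongside, give uninfected larvae each compound at 20 mg/kg. Whichever vehicle you use, check that it doesn't slow PAO1 growth in broth or shift survival against PBS in infected larvae.

5. For efficacy, randomize 15 to 20 larvae per group and inject compound into the opposite proleg one hour after infection, at 5 and 20 mg/kg if tolerated. Include infected groups given PBS, vehicle or ciprofloxacin at about 20 mg/kg, plus uninfected larvae given PBS and then vehicle. Ideally, use a separate syringe for treatments.

6. Incubate in Petri dishes at 37 °C. Score blind, every two hours from about 14 to 24 hours, then at 48 and 72, counting larvae unresponsive to touch as dead. Infecting in the evening makes this manageable.

Trust the run if ciprofloxacin protects, the infected vehicle and PBS groups die at similar rates, and no more than 10% of uninfected controls die. Compare curves by log-rank test and confirm with two more batches. If nothing protects, try a higher or repeated dose before dropping the hits.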